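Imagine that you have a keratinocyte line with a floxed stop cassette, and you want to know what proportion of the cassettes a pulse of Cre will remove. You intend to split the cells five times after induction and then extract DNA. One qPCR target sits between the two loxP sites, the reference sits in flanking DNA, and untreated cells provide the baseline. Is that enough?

You will remember that a single ratio fails when breaks occur in different places, as in HPV integration, because some of them spare the amplicon. So ask where this DNA can break. Cre acts at the loxP sites, and every excision takes your target with it. Passaging also dilutes out the excised circles. Further amplicons would reveal no additional excisions. Quantify both targets against their standard curves, divide the treated target-to-reference ratio by the untreated one, and subtract the result from one. Go ahead with your two reactions.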